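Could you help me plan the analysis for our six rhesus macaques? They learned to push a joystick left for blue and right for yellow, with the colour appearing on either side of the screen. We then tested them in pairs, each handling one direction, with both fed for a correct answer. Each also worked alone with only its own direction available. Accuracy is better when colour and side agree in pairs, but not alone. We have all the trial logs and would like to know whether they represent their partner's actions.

A quick analysis would call this effect social, although the solo zero may be forced by arithmetic. Your monkeys learned that every trial needs a push. One that always makes its remaining response is right on its own colour and wrong on the other, scoring 50% on both compatible and incompatible trials. That alone can produce a significant compatibility-by-condition interaction.

1. Before subtracting anything, tabulate absolute accuracy for each monkey and condition, including pairs. Add its response rate to its own colour (H) and to the other colour (F). With equally frequent colours, accuracy = (H + 1 − F)/2. This check matters most: if both rates are near one, the control is uninformative. If the monkeys already withhold selectively, skip retraining.
2. Otherwise, teach go/no-go with centrally presented colours. Begin with forced-correct trials, then allow errors, rewarding both correct pushes and correct waiting.
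3. Extend the wait from about one second to the full test window, requiring 80% correct in two consecutive 40-trial blocks for each increase.
4. Require eight correct out of ten in a refresher before each session, and confirm that H clearly exceeds F during testing.
5. Run the solo task with and without rewards for withholding, in counterbalanced order. The rewarded version matches your paired payoffs.
6. Ideally, collect every condition again, then fit a binomial mixed model with compatibility, condition and their interaction, with monkey as a random effect.

If the effect now appears alone, it needs no partner. A directional push is itself spatial and might contribute, so consider a single button. If the effect stays confined to pairs, you still need a matched nonsocial control to exclude spatial referencing. If the control failed and you cannot retest, report that the data cannot establish co-representation, which does not mean the monkeys lack it.

Evidence on retraining is thin and labs' results are mixed, so check the outcome in your own animals, bearing in mind possible carryover from earlier training.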